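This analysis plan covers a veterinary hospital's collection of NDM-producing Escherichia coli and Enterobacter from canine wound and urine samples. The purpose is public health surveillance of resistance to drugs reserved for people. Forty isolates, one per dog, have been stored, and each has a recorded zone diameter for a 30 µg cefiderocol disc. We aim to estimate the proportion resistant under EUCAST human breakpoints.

Cefiderocol zones arise from diffusion through agar and iron-dependent uptake, so they reflect test materials as well as bacterial susceptibility. In NDM-producing Enterobacterales, susceptible isolates can fall even below the area of technical uncertainty (ATU). Confirming ATU results alone could therefore inflate our estimate.

**Measurement.** All forty isolates will undergo microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth at 5 × 10⁵ CFU/mL, incubated in air at 35 ± 1°C for 18 ± 2 hours. We will read the first well with only faint haze or a button under 1 mm.

**Primary outcome.** Resistance will be the number of MICs above 2 mg/L, subject to current breakpoints, divided by forty. No zone alone will count as resistant.

**Disc assessment.** Evidence is limited and mainly concerns human Klebsiella, so we will tabulate MIC categories above, within and below the ATU by species. Counting ATU zones by their nominal category, we will require at least 90% agreement and false resistance in at most 3% of MIC-susceptible isolates. We will also report false susceptibility among MIC-resistant isolates and refer selected discrepancies to a reference laboratory.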